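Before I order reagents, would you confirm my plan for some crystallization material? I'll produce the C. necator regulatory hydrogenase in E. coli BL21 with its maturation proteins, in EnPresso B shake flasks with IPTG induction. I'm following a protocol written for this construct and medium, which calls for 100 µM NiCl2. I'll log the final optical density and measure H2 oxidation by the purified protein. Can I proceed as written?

Yes, keep the 100 µM. For the regulatory hydrogenase in EnPresso B, activity peaks at that concentration and growth is unaffected.

I would hesitate if you were carrying the number over to a different expression system. The soluble hydrogenase made by M9 autoinduction, for example, requires only 1 µM, and giving it 25–100 µM achieves nothing or costs activity. A change of enzyme, medium or induction would call for a fresh series spanning 0–500 µM, with 1 µM included. You are keeping all three as the protocol has them.

Prepare the medium as directed, add the nickel and IPTG at the stated points, and follow the given harvest and purification steps. Record the density at harvest, and express H2 oxidation per milligram of purified protein.

Nickel results do differ between labs, so check those two routine readings against the protocol's expected values before you set up crystallization drops. That takes no extra cultures. Order the reagents and run the preparation at 100 µM.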